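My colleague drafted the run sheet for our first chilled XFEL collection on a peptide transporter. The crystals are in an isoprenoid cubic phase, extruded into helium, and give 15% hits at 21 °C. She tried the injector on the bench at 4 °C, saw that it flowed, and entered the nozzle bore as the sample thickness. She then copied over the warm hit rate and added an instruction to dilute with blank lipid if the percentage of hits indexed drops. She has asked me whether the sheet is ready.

Film the stream at the interaction point with the X-rays on, at both temperatures, before settling on any yield. A warm cubic phase breaks off regularly under the pulses. A cold, stiffer one can come out wider and pile into lumps, which lengthens the beam path and can roughly double the hits. The nozzle bore misses this effect, and a bench test understates it. I would revise the sheet as follows.

1. Average dozens of beam-on diameters at each temperature, since lumps vary widely. Divide the cold mean by the warm mean to obtain r.

2. Confirm that this lipid mixture remains cubic at 4 °C. The forecast does not apply if it crystallizes. Sharp wide-angle rings indicate crystalline lipid or ice. A diffuse band near 4.6 Å indicates fluid chains without proving a cubic phase.

3. Convert the warm hit fraction H into crystals per shot with λ = −ln(1 − H), which gives about 0.16. Predict the cold hit fraction as 1 − exp(−rλ). If r were 2, that would be about 28%. This estimate is rough, so update it with a short pilot.

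4. Calculate the share of hits containing one crystal as −(1 − H)ln(1 − H)/H. It is about 92% at 15% hits and 85% at 28% hits. Suspect false hits or damage if indexing falls far below the estimate.

5. Remove the dilution instruction, and budget by indexed frames per collected frame. That number can rise while the percentage of hits indexed falls, because single-crystal yield peaks near 63% hits.

6. Look for overlapping lattices in unindexed hits, and try multi-lattice indexing before adding blank lipid. Compare warm and cold merging statistics with equal numbers of patterns.

Evidence for this behavior is limited, and the role of overlaps is inferred, so her own footage and pilot should decide the final figures.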